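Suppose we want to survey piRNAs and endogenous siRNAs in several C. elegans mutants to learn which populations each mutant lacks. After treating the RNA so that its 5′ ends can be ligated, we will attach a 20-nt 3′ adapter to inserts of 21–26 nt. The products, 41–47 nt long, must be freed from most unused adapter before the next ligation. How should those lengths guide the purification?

The customary choice is gel excision, which is slow and loses material, yet standard SPRI beads cannot resolve these lengths. An alternative follows from how capture varies.

At 7.5% PEG, let h(L) be the isopropanol fraction that recovers half the strands of length L. Since h falls with length, choosing f so that h(product) < f < h(adapter) retains most product and leaves most adapter. For DNA, h(37) is about 0.48, and 20-mers are mostly lost even at 0.545. This suggests trying f = 0.49.

Beads in 20% PEG must occupy 7.5/20 = 0.375 of total volume V. A PEG-free sample of volume S therefore gives V = S/(0.625 − f). For 50 µl, add 139 µl of beads and 181 µl of isopropanol. Raising f exchanges purity for recovery.

Is this certain to work? Not at that exact setting. The approach works for small RNA libraries, but precise RNA recoveries are unknown. Measure product and adapter recovery separately by fluorometry at 46%, 49% and 52% with your reagents, and replace the gel if one setting separates them sufficiently.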